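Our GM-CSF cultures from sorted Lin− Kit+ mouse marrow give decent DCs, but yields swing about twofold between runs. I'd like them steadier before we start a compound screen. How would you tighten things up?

I'd start by making one large, pooled, frozen bank of progenitors and thawing a vial for each run. That removes mouse and sort differences, which are the likeliest sources of your swing. Lin− Kit+ cells are a mixture with different DC potential and timing, so small shifts in composition change the yield on a given day.

1. Pool marrow from mice matched for strain, sex and age, ideally 8 to 12 weeks. Sort with fixed gates, record the Sca-1, FLT3 and CD115 profile, and freeze in 90% serum with 10% DMSO. Check a test vial against fresh cells before committing.

2. Reserve one serum lot and one GM-CSF lot for the whole screen. Use 20 ng/mL GM-CSF from single-use aliquots containing carrier protein.

3. Count live cells after thawing and seed at a fixed density, starting around 20,000 to 50,000 per mL. Change half the medium every two to three days and split to stay below about a million per mL, since crowding amplifies small differences.

4. Run one time course on days 7, 9, 11, 14, 17 and 21, then fix the harvest where yield is adequate and flattest. On the rising part of the curve, a day's lag can look like a poor run. The late points matter because your gate holds both monocyte-dendritic cell progenitors, whose DCs peak by about day 7, and granulocyte-monocyte progenitors, whose DCs tend to peak after the second week. Late DCs are mostly CD32b-positive, so validate your assay at the age you choose.

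5. Keep the plastic and harvest method constant, because harder rinsing brings off more macrophages. Use counting beads to measure live CD11c+ MHC II-high cells per input cell.

Then do three independent runs with triplicate wells. Scatter within runs points to seeding or harvesting, while differences between runs point to thawing, medium or timing. If the bank recovers poorly, use fresh pooled marrow with a narrower FLT3+ progenitor gate, accepting fewer starting cells.

Unless you're screening differentiation itself, grow about twice what you need and replate a fixed number of DCs, so that yield hardly matters. Rest them overnight because replating can activate them, keep DMSO constant at 0.1% or less, and put vehicle and positive controls on every plate.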